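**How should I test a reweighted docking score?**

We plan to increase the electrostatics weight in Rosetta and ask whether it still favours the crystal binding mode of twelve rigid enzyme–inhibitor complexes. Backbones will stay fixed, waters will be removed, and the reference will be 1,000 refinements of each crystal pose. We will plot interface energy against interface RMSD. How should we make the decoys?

**Best answer**

Notice that your reference is placed at the right answer, while its rivals have to be discovered. Whenever short, local searches supply the opposition, a favourite can win simply because nothing visited the places where it would lose.

Here, refinement draws a pose into a funnel only from about 3–4 Å interface RMSD. The crystal pose is already inside one, but a random start must land near a competing funnel by luck. The error therefore runs towards approving your new weight.

Standard random-start RosettaDock can miss funnels deeper than the native even with 100,000 low-resolution decoys. Polishing the best clusters or comparing halves of the run says nothing about unvisited basins, so generate the competitors by low-resolution, rigid-body replica exchange.

Pick three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the partners from drifting away. Run four independent simulations of five million steps, swapping and saving every 1,000, with the contact reward capped at −10 in two. Drop the hottest level and interchain scores above +10, then refine everything else exactly as you refine the reference. Award a provisional pass only if replicas repeatedly bind and unbind, the simulations populate the same regions, and the native basin stays clearly lowest.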